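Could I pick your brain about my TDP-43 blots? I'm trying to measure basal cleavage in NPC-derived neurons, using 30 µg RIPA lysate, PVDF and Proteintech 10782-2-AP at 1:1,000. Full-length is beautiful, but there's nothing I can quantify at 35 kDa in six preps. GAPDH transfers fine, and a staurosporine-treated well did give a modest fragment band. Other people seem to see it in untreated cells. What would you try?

I'd change the antibody first. 10782-2-AP can give a strong full-length band yet miss the basal fragment, and your staurosporine band only shows that it detects induced amounts. Try mouse monoclonal Abcam ab57105 at 1:1,000 overnight at 4°C, with an anti-mouse secondary. Results vary between labs and it may not do better in your neurons, so compare both antibodies on your existing lysates.

I'd also test for loss in the RIPA pellet. Wash the pellet, sonicate it in 2% SDS using a quarter of the original volume, and run it beside the supernatant and a sister well lysed directly in SDS. Include your staurosporine sample. If the fragment turns up, use whole-cell SDS lysates from then on.

On these blots, use a 12% gel and run it far enough to separate 35 from 43 kDa, then take a long exposure with the full-length band covered if you use ECL. A C-terminal antibody such as 12892-1-AP is another useful opinion, particularly for the 25 kDa fragment.

If there's still nothing, your neurons may have very little basal fragment, and other people's untreated cultures may simply contain more dying cells. Stop optimising and report basal cleavage as below detection. Diluting the staurosporine lysate into untreated lysate will show roughly where that limit lies. To compare lines or conditions, use a fixed challenge, piloting 0.1 to 1 µM staurosporine for about six hours, with cleaved caspase-3 alongside to track apoptosis.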